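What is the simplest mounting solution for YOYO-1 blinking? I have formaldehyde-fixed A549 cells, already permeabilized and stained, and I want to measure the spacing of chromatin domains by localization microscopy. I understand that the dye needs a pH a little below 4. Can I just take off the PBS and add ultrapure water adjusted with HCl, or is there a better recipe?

Best answer: Lower the pH over hours. A direct swap shrinks even fixed nuclei, by roughly 40% in volume within ten minutes, although you might expect water to swell them. Your spacings would come out short.

Seal the cells in fresh PBS with 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% glucose. Wait three to five hours, until a parallel sample reads about pH 3.7. You get far less distortion and better localizations. The shrinkage estimate comes from one line, so compare your own nuclear volumes before and after.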